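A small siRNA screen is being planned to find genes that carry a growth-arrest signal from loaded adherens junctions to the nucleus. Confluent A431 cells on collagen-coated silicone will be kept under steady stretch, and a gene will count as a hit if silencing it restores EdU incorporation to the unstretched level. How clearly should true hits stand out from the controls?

They may not stand out at all, because stretch alone leaves no clear drop to rescue. A junction-dependent drop appears in these cells when focal adhesion kinase (FAK) is inhibited, probably because stretch-activated FAK otherwise supports growth.

Laboratories differ in what they find, so pilot stretched and static cultures together, in vehicle or with FAK inhibited beforehand and throughout. Look for a smaller stretched-to-static EdU ratio with inhibitor, then check that α-catenin knockdown removes the drop under that inhibition. If both hold, screen with the inhibitor present.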